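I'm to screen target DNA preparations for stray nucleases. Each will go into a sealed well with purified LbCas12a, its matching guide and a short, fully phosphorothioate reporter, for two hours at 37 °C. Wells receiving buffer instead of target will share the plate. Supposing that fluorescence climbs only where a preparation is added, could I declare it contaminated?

Reader drift is the obvious worry, but it would show in the buffer wells too. What bothers me is clearing one suspect because it has supposedly been blocked. Blocks are often partial, and sensitive detectors pick up what gets through. Lights in an MRI room can add radio noise even when switched off, probably because their power supplies stay live, so the proper reference is with the breaker open.

My modified backbone may be only a wall switch. Adding target activates Cas12a, so residual cutting would appear in exactly the wells I'd call dirty. I could discard clean preparations.

So I couldn't conclude contamination. Activated LbCas12a can cut fully phosphorothioate and fully 2′-O-methyl reporters. Locked nucleic acid (LNA) protects completely, though only when it fills every position. Since findings differ among labs, I'll test my reporter beside all-LNA and plain DNA versions, each at 200 nM, with and without 20 nM clean synthetic target. LNA should stay flat. It might resist contaminants too, so for the screen itself I'll use plain DNA and leave Cas12a out.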